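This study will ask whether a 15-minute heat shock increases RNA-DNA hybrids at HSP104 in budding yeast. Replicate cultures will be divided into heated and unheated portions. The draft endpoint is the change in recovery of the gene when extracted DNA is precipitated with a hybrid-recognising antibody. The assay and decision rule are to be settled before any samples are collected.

The draft endpoint will be replaced, because that assay shows no induction here even when its positive locus works. We will use crosslinked immunoprecipitation of tagged RNase H1 (R-ChIP), which does show induced enrichment.

For every replicate, we will subtract unheated from heated percent input in tagged-enzyme, empty-vector and tagged hybrid-binding-deficient strains. The readout is enzyme occupancy, and empty vector cannot establish whether it requires hybrid binding. We will conclude in favour of induced hybrids only if the intact enzyme's increase is greater than both control increases.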